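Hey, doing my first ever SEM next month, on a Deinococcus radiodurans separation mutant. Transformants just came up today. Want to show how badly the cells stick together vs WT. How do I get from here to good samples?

First make sure the mutant is fully segregated. Deinococcus carries several genome copies, so fresh transformants often keep wild-type alleles that mask the phenotype. Take three or four colonies, including any tiny or sticky ones, through about three selective restreaks at 30°C, allowing two to three days each. At each round, check both junctions and loss of the gene by internal PCR, with WT as a control, photograph the cells by phase contrast, and freeze stocks. If the WT band persists, raise the antibiotic concentration and restreak. If it never goes, the gene may be essential.

Once it's segregated, stop restreaking, and grow your SEM cultures from the earliest fully segregated stocks, noting the passage number. Some separation mutants lose much of their defect within about five passages, even with no detectable suppressor. That may not apply to Deinococcus, so use your photos to check whether the largest clumps are disappearing.

Meanwhile, book the EM facility and a practice run. Grow WT and two or three mutant clones together in antibiotic-free TGY to mid-exponential phase, around OD600 0.5, remembering that clumps make OD unreliable. If the mutant won't grow in broth, use plates for both strains. Check them by phase contrast first. WT normally forms pairs and tetrads, so you're looking for larger groups.

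Handle both strains gently and identically, using wide-bore tips. Avoid vortexing and hard pelleting, which can break or create clumps. Fix in 2.5% glutaraldehyde in 0.1 M phosphate buffer, pH 7.2, for an hour in a fume hood, then overnight at 4°C. Settle the cells on poly-L-lysine coverslips for 30 minutes, or use 0.2 µm polycarbonate filters if they wash off. Prepare a tenfold dilution too, because crowded WT cells can look like a separation mutant.

Rinse three times, then dehydrate through 30, 50, 70, 90 and three changes of 100% ethanol, ten minutes each, never letting the surface dry. Critical point dry, or use HMDS in the hood if no dryer is available. Coat with 5 to 10 nm of gold/palladium and start at 3 to 5 kV. Take matched images at about 2,000× for cluster size and 20,000× for septa.

To show how severe the defect is, measure a few hundred groups per strain by light microscopy across three independent live cultures. Include the largest clumps, which can be lost during EM preparation. Those numbers avoid drying artifacts, while the SEM shows how the cells are joined.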